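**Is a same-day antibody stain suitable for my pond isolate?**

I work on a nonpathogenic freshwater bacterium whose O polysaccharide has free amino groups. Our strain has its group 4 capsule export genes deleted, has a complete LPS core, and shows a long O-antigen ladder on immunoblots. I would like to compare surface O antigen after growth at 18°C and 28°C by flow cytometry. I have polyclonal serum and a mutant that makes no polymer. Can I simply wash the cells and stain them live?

Yes, that suits your strain. The case that needs different handling is a deep-rough strain that displays an amino-bearing polymer only as loose capsule. Live staining can then be faint and variable, probably because material detaches, and dilute formalin before washing helps to retain it.

Your cells have a complete core and an O-antigen ladder, and they lack the capsule exporter. The surface polymer is therefore covalently attached to LPS and will withstand ordinary washes. Amino groups alone are no reason to add an overnight fixation.

1. Grow several independent cultures at each temperature and harvest them at the same growth phase. Grow the polymer-negative mutant alongside them.
2. Pellet gently, wash in cold PBS, and adjust to about 2 × 10^7 cells/mL in PBS with 1% BSA.
3. In a pilot run, try serum dilutions between 1:500 and 1:10,000. Pick the one that best separates your strain from the mutant, and use it throughout.
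4. Incubate the live cells with that dilution for an hour at 4°C. Prepare a preimmune-serum tube and a tube without primary antibody for each condition.
5. Rinse in the BSA buffer, then give the cells an hour with fluorescent secondary antibody on ice in the dark.
6. Rinse again. If your facility requires fixed samples, finish with 4% formalin in PBS for 20 minutes on ice.
7. Collect all samples with identical detector settings, and take each culture's mean fluorescence minus its secondary-only value.

Compare the temperatures using cultures as your replicates, after checking that the mutant and preimmune tubes are negative. Look at the scatter plots too, since growth temperature can alter cell size and hence fluorescence per cell. You can report the result as relative antibody binding to surface O antigen.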